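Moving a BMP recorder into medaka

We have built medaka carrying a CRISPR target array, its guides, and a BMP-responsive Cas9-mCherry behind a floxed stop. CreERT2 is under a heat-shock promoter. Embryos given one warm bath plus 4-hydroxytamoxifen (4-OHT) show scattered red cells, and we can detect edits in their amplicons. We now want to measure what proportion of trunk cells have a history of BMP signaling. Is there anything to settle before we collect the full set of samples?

Settle the induction first, or your percentage may mostly reflect how few cells had Cas9 unlocked. A heat shock seems to provide only a short burst of CreERT2, and a few well-separated baths add little. Closely repeated pulses in continuous 4-OHT can raise editing severalfold.

The following schedule is for zebrafish, where it appears not to cost survival. Its support is thin even there, so treat it as a pilot. Medaka develop more slowly, so match the stages and confirm that these temperatures activate your promoter and suit your embryos.

1. During gastrulation (8 hours in zebrafish), apply 37°C for 35 minutes. Follow with a night in 10 µM 4-OHT at 28.5°C.
2. At the equivalent of the 24-hour zebrafish stage, distribute array carriers one per PCR tube in 100 µl of medium with 10 µM 4-OHT.
3. Have a thermocycler, with its lid unheated, alternate 25 minutes at 37°C with 45 minutes at 28.5°C a total of 16 times. Renew the 4-OHT when four cycles are complete.
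4. About a day after loading the tubes, give a final four hours in dishes of 10 µM 4-OHT at 28.5°C.
5. Wash out the drug and keep the red embryos. Track their fluorescence to judge how long recording lasts.
6. A day or so later, amplify the array from trunks, inspect it on a gel, and sequence it.

Run your present single bath alongside, plus a cycled group without drug that should show no edits. Add a group with BMP inhibited throughout induction to test specificity. Follow survival through hatching before committing more clutches.

Cycling tends to delete several targets at once, so avoid a cleanup that discards short products and report the unmappable share. The same edit can occur in unrelated cells, which is harmless for your proportion but would mislead a lineage tree.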